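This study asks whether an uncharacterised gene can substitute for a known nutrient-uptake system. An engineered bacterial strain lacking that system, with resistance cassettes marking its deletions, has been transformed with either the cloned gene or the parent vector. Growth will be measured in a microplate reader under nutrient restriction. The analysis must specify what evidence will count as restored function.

Verify that the parent vector is harmless before using it as the baseline. Grow it alongside the host without plasmid and the host carrying an inactive allele, in both restricted and supplemented medium. A vector can promote lysis by an unnoticed prophage, and if cloning relieves that effect, a useless gene will appear to work. This is known for pBAD30 in GR536, but its reach beyond that pair is unclear.

Collect readings about ten times an hour and look on linear axes for interruptions below OD600 0.25. Endpoints and logarithmic plots can conceal them. Centrifuge samples from this phase and spot a tenfold supernatant series on sensitive soft-agar lawns. Titre per millilitre equals plaques multiplied by fold dilution, divided by millilitres spotted. Count viable cells too, as abundant phage can accompany nearly normal growth.

Retain the vector if it passes. Otherwise, adopt the inactive allele as the control, remove any FRT-flanked cassettes with FLP, and repeat the checks, because the prophage remains. Accept complementation only when the candidate exceeds validated controls specifically under restriction.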